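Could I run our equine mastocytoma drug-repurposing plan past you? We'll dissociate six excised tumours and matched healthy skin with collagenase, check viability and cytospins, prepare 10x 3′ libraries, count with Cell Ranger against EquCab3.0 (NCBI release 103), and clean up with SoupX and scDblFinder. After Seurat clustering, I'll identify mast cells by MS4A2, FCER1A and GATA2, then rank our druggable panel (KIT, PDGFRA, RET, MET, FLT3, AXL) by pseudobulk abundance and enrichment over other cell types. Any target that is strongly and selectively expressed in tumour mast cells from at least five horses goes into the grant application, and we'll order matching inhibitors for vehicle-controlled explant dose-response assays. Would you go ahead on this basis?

Before money follows a gene name, we should trace how that name reaches the top of the ranking. Collagenase can lose fragile cells, but viability checks and cytospins should reveal poor mast cell recovery. SoupX and scDblFinder address ambient RNA and doublets, and your three markers together should identify mast cells well.

Expression does not prove dependence, and normal mast cells also express abundant KIT. Still, matched skin gives us context, and the explants are there to test drug response, so expression is a reasonable first filter.

The unchecked step is the reference. Cell Ranger credits reads to whichever gene model they overlap, and horse annotation relies heavily on automated prediction. If a model is mislabelled, or overlaps the end of an abundant mast cell transcript, we could see a strong, selective kinase signal without the receptor being made. Conversely, a truncated 3′ untranslated region can hide a real target, because these libraries concentrate reads at transcript ends.

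Requiring five horses cannot protect us, since all six share the same annotation. Cleanup would also leave the signal intact, because the RNA really comes from those cells. KIT would be biologically expected, whereas something like RET or MET at granule-protease levels would make me question the transcript's identity. Even the explants might not expose the mistake, since many kinase inhibitors also hit KIT or other kinases.

I would go ahead with one precaution: verify the reads behind all six genes before naming targets or ordering drugs. Inspect mast cell coverage across and downstream of each locus, then search the reads and annotated sequence against horse and human transcripts to confirm they belong to the intended kinase, recounting if needed. I cannot say that any particular model is wrong, but I am fairly confident such an error would pass your current filters.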